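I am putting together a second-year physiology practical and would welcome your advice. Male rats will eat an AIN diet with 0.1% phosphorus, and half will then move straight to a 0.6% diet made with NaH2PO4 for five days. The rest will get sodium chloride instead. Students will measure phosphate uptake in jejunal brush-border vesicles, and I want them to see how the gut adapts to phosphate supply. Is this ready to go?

Pilot it first, as outcomes vary between laboratories. Your supplement adds acid that sodium chloride does not, and switching to such food can raise uptake. The cause may be acidity or a difference in base diet. With all diets at pH 7.2, jejunal vesicles show no rise, although a fall is less dependable.

Make another 0.6% diet using 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram, accounting for sodium and potassium. Check pH in identical water slurries, then feed all three diets on one schedule. Base the class's conclusions about phosphate on the pH-matched pair.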